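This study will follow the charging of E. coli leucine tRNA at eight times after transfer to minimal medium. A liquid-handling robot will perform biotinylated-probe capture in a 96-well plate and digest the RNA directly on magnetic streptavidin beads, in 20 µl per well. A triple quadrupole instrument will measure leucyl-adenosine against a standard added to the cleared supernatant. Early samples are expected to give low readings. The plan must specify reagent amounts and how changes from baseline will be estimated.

The natural first move would be to dispense extra beads into wells expected to read low. We will not do so, because doubling beads that already cover the probe removes about 60% of the signal from small digests of E. coli phenylalanine tRNA. A similar loss here would exaggerate the early dip, and our standard enters too late to correct it.

That penalty is known for one bead product and has not been established for leucine tRNA. We will therefore first distribute one RNA pool across replicate wells containing either the mass rated to just cover the probe or twice that mass.

The response will be the summed 2′ and 3′ isomer area divided by the standard's area, multiplied by total supernatant volume over aliquot volume. We will select the mass giving the larger response. Wells without RNase or with an unrelated probe should show no product.

If sensitivity is inadequate, we will raise RNA input throughout and confirm the gain. Each time point will be reported relative to baseline, using one bead mass and one RNA input across the plate.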